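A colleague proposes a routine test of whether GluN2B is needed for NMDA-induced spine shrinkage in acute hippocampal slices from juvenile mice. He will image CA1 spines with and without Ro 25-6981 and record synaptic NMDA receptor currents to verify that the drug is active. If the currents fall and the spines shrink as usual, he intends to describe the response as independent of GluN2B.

That description would write off a subunit the response requires. Removing GluN2B largely abolishes shrinkage in these slices, yet Ro 25-6981 spares it at a concentration that cuts the current in half.

He should substitute conantokin-G, which competes with agonist at GluN2B. Slices should sit in 2 µM drug or vehicle for 40 minutes before recording and remain in it thereafter. He can then acquire a baseline, deliver 20 µM NMDA for 3 minutes and monitor the same spines for an hour. The usual loss of about 15% should drop to a few percent.

Why does Ro 25-6981 miss the effect? Possibly its allosteric action lowers current while agonist stays bound and keeps signaling. It could also be that receptors containing both GluN2A and GluN2B, which it mostly spares, sustain the shrinkage. Success with conantokin-G would not separate these explanations, because it both competes for the binding site and inhibits mixed receptors. The choice of drug is the same under either, so I recommend proceeding with conantokin-G.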